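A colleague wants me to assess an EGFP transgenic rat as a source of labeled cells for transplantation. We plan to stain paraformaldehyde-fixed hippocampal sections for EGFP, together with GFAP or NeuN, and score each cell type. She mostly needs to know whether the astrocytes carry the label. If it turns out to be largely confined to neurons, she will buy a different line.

Her purchase hangs on a negative call in astrocytes, so that is the result I must get right. In adult CMV-EGFP mouse forebrain fixed with paraformaldehyde and picric acid, routine anti-EGFP staining is strong in many neurons yet weak in astrocytes, even after long Triton treatment. Heating makes the astrocytic stain much stronger. The gain isn't established in rats or with our fixative, but this is similar aldehyde-fixed tissue, so heating is where I'll start.

After blocking, I'll hold the sections at 80°C for 15 minutes in 0.1 M Tris, pH 8.0, containing 50 mM glycine. Then I'll add rabbit anti-EGFP with a GFAP antibody from another host.

I also need sections from a nontransgenic rat, heated, co-stained and imaged exactly alike, since extra brightness could be background or GFAP crossover. A few unheated neighboring sections will show whether the step helps in this species.

I'll score astrocytes in the heated sections against the nontransgenic control, and advise her about the line on that basis.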